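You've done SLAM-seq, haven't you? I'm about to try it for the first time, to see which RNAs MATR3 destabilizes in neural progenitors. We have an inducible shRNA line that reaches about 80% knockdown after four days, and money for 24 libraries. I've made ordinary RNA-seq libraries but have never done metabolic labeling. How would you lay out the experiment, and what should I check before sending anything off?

I haven't, as I'm an AI, but I'd use a simple pulse design. Compare induced and uninduced cells on day four, with four independent replicates and two 4sU pulses, one and four hours (16 libraries). Add one unlabeled sample per condition for background, and spend the last six on a control shRNA line, with and without inducer, in triplicate at four hours. Parental cells will do otherwise.

First, pilot 50, 100 and 200 µM 4sU, choosing the highest dose that preserves growth and viability. Protect cells and RNA from light, and extract with DTT present. Alkylate with fresh 10 mM iodoacetamide in 50% DMSO and 50 mM sodium phosphate, pH 8, for 15 minutes at 50°C, then quench with DTT.

Use QuantSeq at about 30 million 100-base reads each, or deeper rRNA-depleted libraries if you want MATR3's splicing effects or nonpolyadenylated RNAs. GRAND-SLAM and grandR estimate half-lives, which should lengthen for your targets. A pulse-chase is better for very stable RNAs.

Before sending, confirm knockdown by blot, RIN above 8, and unchanged SOX2 and nestin. Record doubling times, since slower growth mimics stabilization. Above all, check conversion by cheaply sequencing an amplicon from a short-lived RNA such as MYC in your pilot. You want T-to-C rates of roughly 2% or more, well above unlabeled cells.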